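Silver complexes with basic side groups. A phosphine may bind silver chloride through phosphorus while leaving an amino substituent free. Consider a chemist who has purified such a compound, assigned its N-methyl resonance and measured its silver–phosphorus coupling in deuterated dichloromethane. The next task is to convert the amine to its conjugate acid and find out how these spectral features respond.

The acid's anion decides whether the complex survives. Weakly coordinating triflate allows AgCl to precipitate, even in the cold, and phosphorus takes the proton. Chloride preserves the metal–phosphorus bond, probably by forming a zwitterionic chloroargentate.

Therefore, chill the solution in dry ice, introduce one equivalent of HCl, and observe at −70 °C. Raise the temperature to between −60 and −50 °C to resolve a broad doublet in the proton-decoupled ³¹P spectrum, which demonstrates bound silver. Further warming risks decomposition. Only one ligand supports these temperatures, so verify each new compound's stability with repeated spectra.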